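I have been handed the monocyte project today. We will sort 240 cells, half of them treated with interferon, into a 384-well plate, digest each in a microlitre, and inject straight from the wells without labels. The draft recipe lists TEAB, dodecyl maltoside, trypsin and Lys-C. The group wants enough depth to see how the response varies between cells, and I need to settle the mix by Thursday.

Nothing here keeps cysteines reduced, so I would lose nearly every peptide containing one. I'll add fresh 1 mM DTT to the mix, which costs no extra dispense. I can still skip alkylation, because acidifying to pH 2 right after digestion and chilling the plate will hold back reoxidation. My search must treat cysteine as unmodified, with fixed carbamidomethylation off. I might gain up to roughly a fifth more precursors, and less in proteins. Not every lab benefits, so I'll first compare cysteine and total identifications with and without DTT, leaving match-between-runs off.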